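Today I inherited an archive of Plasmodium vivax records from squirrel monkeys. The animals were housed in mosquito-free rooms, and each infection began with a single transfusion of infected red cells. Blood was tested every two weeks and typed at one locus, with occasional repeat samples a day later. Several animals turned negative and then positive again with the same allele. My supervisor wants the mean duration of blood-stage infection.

Vivax typed at one locus makes me pause. After mosquito transmission, relapses can share the original genotype, and a relapse model tends to break long infections into short ones, leaving only a probable lower bound.

These animals, however, received infected red cells. Hypnozoites come from sporozoites, so there is nothing in their livers to relapse. With reinfection also excluded, a returning allele means that the blood infection persisted undetected.

I can do the usual analysis. I will fix each start at the transfusion date, leave out acquisition and relapse terms, and fit Weibull durations with mean d, shape k and scale d/Γ(1+1/k). The repeat samples will inform the detection probability, and MCMC will sample clearance times along with the parameters. Infections still running at treatment or the end of observation will be censored.

After checking convergence and routine recovery from simulated data, I will report the mean detectable duration with its two-sided credible interval. Relapse gives me no reason to label it a minimum.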